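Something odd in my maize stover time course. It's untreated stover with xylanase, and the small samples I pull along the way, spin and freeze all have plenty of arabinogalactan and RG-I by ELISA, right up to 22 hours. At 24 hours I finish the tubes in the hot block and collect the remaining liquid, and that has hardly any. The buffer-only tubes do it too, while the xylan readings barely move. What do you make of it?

I suspect the hot block, since only the final samples get heated and buffer alone shows the same loss. With untreated stover, even 5 minutes at 95 °C can remove much of the soluble arabinogalactan and RG-I signal, probably because these glycans are attached to proteins that precipitate on heating, while xylan stays dissolved. Alternatively, heating may impair their binding to the plate or release competing material from the solids.

Split a 24 hour tube three ways: spin without heating, spin then heat and respin, and heat with the solids before spinning. If both heated portions drop, heating the liquid is enough. If only the last drops, the solids are involved. If all three are low, compare how you collect and freeze the final liquid.

Next run, pull the 24 hour sample like the others, chilling, spinning cold and freezing them all, then heat the remainder. Thaw samples on ice just before coating, since the xylanase remains active.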